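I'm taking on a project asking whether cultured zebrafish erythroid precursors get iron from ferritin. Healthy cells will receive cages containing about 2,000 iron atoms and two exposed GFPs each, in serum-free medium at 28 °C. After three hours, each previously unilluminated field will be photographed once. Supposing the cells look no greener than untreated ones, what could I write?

Bleaching is the obvious suspect, but a single exposure of a fresh field makes it unlikely.

My real difficulty is that the signal scales with the number of particles, while the benefit scales with what they hold. Well-filled particles could bring a cell useful iron without lighting it up. I'd also be assuming that decorated particles enter as native ones do.

At a thousand iron atoms per GFP, I'd have about a thousandth of the signal that tagged fly transferrin gives for the same iron. Fly prothoracic glands apparently use ferritin iron without showing ferritin-GFP, possibly through such dilution or through obstructed binding. I don't know that fish cells behave alike, but “ferritin is not a source” could well be wrong.

I could write only “inconclusive”. For an answer, I'll make precursors iron-deficient by chelation, avoiding trafficking mutants, and check after washout that endocytosis is normal. Keeping transferrin out of the medium, I'll measure recovery of heme production with untagged loaded ferritin, empty ferritin, heat-denatured ferritin, matched free iron and buffer. If intact loaded ferritin restores it best, I can report support for ferritin as a source in starved cells.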